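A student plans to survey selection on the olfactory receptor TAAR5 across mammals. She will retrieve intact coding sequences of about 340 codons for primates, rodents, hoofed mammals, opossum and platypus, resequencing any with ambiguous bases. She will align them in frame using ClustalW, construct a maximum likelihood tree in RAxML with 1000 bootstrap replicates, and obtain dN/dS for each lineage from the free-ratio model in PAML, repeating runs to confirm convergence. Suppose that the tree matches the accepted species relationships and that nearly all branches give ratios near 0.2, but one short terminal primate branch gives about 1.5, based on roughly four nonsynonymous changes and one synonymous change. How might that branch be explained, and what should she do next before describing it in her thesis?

Let's begin with what the 1.5 is made of. A coding sequence has roughly three nonsynonymous sites per synonymous site, so four changes against one gives about that ratio. The denominator rests on a single event, and one more synonymous change would halve the estimate.

Now we ask how surprising those counts are if the true ratio is 0.2. Roughly 35 to 40% of substitutions would then be nonsynonymous, so at least four out of five would occur about 5 to 8% of the time. The free-ratio model estimates every branch separately, and across a mammalian tree we should hardly be surprised to see one such short branch. The counts also fit neutrality comfortably.

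Could the choice of method be responsible? Assumptions about transition bias and codon frequencies change how we count sites, and might shift the estimate by some tens of percent. But on a short branch there are few hidden substitutions to correct for, and every method sees essentially the same five changes. Whether we get 1.1 or 1.8, our conclusion is the same.

We might also wonder about a sequence or alignment error, since a terminal branch depends on one sequence. Intact, closely related primate genes should align easily, and she is resequencing ambiguous ones, so a quick look at those five codons should suffice.

The likeliest explanation is therefore sampling noise on a short branch of a gene under purifying selection. Relaxed constraint or positive selection is possible, but these counts establish neither. After inspecting the codons, she should use likelihood ratio tests to compare a model giving that branch its own ratio against a one-ratio model, and against a model fixing that branch at 1, allowing for having chosen it after seeing the results. We expect no significant excess over 1. She should report the ratio with its counts and describe it as an imprecise estimate that provides no good evidence of positive selection.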